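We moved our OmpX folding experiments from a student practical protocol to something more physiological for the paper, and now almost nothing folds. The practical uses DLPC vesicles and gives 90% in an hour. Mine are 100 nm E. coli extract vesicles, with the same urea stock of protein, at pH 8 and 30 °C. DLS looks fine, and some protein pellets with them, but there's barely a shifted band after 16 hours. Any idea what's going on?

Your lipids are almost certainly the cause, and this is the expected result. DLPC forms thin bilayers with packing defects that let barrels insert easily. E. coli extract is thicker and mostly PE, with PG and cardiolipin, and it presents a large kinetic barrier that cells overcome using BAM. The protein that pellets is probably surface bound or aggregated.

Aggregation during the long wait probably adds to the problem, while a deteriorated protein stock or a gel artefact is less likely. To separate these, run DLPC and extract side by side, with boiled and unboiled samples, and spike an extract sample with OmpX already folded in DLPC just before adding sample buffer. If DLPC fails, prepare fresh protein in fresh 8 M urea. If the spike loses its shift, load less lipid and run the gel cold.

For the next attempt, I'd use about 2 to 4 µM OmpX, at least 1,000 lipids per protein, 1 M residual urea and 37 °C, sampling at 1, 4 and 24 hours. Compare pH 8 with borate at pH 9.5 to 10, which often improves folding, and try sonicated vesicles, whose curvature helps insertion. Alongside, make DLPC with 0, 25, 50 and 75% extract, mixing the lipids in chloroform before drying. Progressively slower folding would confirm the explanation and give you a useful figure.

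If the paper needs physiological folding, reconstitute BAM into E. coli polar lipids and deliver OmpX with roughly a five to tenfold excess of SurA at pH 8, using empty liposomes plus SurA as the control. If you only need a more realistic bilayer, use the highest extract fraction that folds, or try DOPC. If you just need folded OmpX in extract, refold it in detergent and reconstitute it.

When quantifying, compare the folded band with the total in the boiled lane, because aggregates stuck in the well can make the folded fraction look better than it is.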